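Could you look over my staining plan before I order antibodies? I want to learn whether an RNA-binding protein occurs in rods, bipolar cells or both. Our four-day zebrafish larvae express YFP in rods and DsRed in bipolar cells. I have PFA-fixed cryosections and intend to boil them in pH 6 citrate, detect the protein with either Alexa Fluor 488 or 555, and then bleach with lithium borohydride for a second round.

Order a far-red secondary, and leave green and red to your reporters in both rounds. Unlike GFP, which boiling can silence, YFP and DsRed may come through the heat and the bleach. They could then supply all the apparent 488 staining in rods and 555 staining in bipolar cells.

Not every lab sees this, so image unstained sections before and after treatment at your working exposure. Release a channel only if it dims to the level of a treated non-transgenic sibling. Finally, require the far-red signal to vanish in double-transgenic sections lacking primary.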